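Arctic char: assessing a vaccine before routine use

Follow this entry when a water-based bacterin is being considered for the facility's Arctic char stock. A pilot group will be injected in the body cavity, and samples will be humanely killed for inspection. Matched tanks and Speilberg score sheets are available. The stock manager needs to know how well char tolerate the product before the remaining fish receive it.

The customary check is one late Speilberg score, but this mainly measures adhesions and can miss other reactions. In juvenile rainbow trout at 15 °C, scores remain low at three weeks despite frequent pigment spots after plain Aeromonas salmonicida bacterin and fluid distension in most fish when CpG is added. How often char react this way isn't established, so check directly.

1. House vaccinated, buffer-injected and uninjected char alike, and sample all three each time. This separates vaccine reactions from background changes.
2. Examine fish at about three weeks and again later. In trout, the swelling is over by ten weeks, so a late visit alone misses it.
3. Code the fish, so that the examiner judges them blind.
4. Retain the Speilberg score, and add distinct grades of 0 (none) to 3 (extensive) for adhesions and pigment. These expose pigment differences among low scorers.
5. Write down distension and abdominal fluid too, as the added grades leave them out.
6. Treat any excess of pigment or fluid over buffer controls as a reaction, and put it before the manager with the adhesion scores.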